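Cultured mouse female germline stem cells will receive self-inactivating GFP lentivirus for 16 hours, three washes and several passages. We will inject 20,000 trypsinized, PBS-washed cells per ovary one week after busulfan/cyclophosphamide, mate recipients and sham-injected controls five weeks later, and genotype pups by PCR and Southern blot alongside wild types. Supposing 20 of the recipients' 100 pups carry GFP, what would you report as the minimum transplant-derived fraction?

The number depends on whether a pup could acquire GFP without descending from a transplanted cell. Your shams control for surgery and genotyping background, but they receive no vector-exposed cells, so viral transfer to host oocytes would not cancel in that comparison.

That route is very unlikely here, though. The transduced cells lack the packaging genes needed to make particles, and the self-inactivating design further limits mobilization. Leftover inoculum can cling to cells, but it loses infectivity over hours to days at 37°C and must survive washes, several passages and trypsin. It would then have to reach oocytes enclosed in follicles. Even lowering your figure to 15% would require five pups from such events, far more than any plausible carryover could produce.

The more substantial mismatch is between carrying GFP and being donor-derived. A donor cell with one insertion passes it to about half its eggs, and any untransduced cells pass on none. GFP-negative pups can therefore come from either the graft or surviving host oocytes. Subtracting sham litter sizes would not reliably separate them, because the graft could affect host ovarian recovery. This only makes the GFP count conservative, which suits a minimum.

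Provided the Southern blots confirm the PCR calls and the controls are negative, I would report that at least 20% of the pups (20 of 100) were transplant-derived. The true share would be roughly 40% if every donor cell carried a single insertion, but that estimate depends on labelling efficiency and copy number.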